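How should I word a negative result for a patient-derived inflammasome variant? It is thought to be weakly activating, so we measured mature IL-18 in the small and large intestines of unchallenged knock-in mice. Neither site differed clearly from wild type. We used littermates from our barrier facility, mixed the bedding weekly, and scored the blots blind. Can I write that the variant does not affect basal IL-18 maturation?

Write that the result is inconclusive in colonized mice. Mixing bedding gives everyone similar flora, and those flora induce enough IL-18 to obscure a weak variant.

To go further, breed mutant and wild-type littermates germ-free and measure cleaved IL-18 beside matched barrier animals of each genotype. Expect wild types to lose nearly all their signal, whereas variant-driven IL-18 may remain. Subtract the barrier genotype difference from the germ-free one. A clearly positive value, together with that wild-type drop, supports masking. Check both, since this has not been established for most variants.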